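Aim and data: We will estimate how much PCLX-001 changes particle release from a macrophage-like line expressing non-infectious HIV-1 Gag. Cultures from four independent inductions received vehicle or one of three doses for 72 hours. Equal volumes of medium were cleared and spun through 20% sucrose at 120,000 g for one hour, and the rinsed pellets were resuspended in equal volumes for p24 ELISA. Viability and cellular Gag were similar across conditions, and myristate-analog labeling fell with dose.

Choice of outcome: A p24 ELISA can misrepresent particle release when it is run on unfractionated medium. After myristoylation is inhibited, unassembled Gag can apparently leave cells in soluble form and raise the total even as particles disappear. Here the ELISA was run on material pelleted through sucrose, which leaves soluble Gag behind. We will therefore read the values directly as particle-associated p24, with no further fractionation or correction.

Calculation: We will convert readings to concentrations using the standard curve and account for dilution. Within each induction, we will divide the value at each dose by the matched vehicle value. We will report the geometric mean ratio and its 95% confidence interval, calculated on the log scale with the induction as the unit of replication. Readings below the quantification limit will be reported as upper bounds.

Interpretation: A ratio below one will mean reduced particle release, and percent inhibition will be 100 × (1 − ratio). Viability and cellular Gag will be shown alongside to document that cell death and reduced expression do not explain a change.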